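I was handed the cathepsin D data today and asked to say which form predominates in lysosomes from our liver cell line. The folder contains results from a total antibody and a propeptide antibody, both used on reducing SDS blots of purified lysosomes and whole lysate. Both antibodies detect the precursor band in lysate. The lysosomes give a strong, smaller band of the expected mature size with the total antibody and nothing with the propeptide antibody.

I would normally read total-positive, propeptide-negative material as cleaved, although that can fail in fixed cells, where folding or a partner may hide the propeptide. With images, I would first need to stain cells lacking the cleaved form.

These lysosomes were denatured and blotted, however, so the epitope would be exposed. The lysate lane shows me that the propeptide antibody works, and the smaller band independently indicates processing. I need no extra staining control, and I will report that mature cathepsin D predominates in this fraction.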